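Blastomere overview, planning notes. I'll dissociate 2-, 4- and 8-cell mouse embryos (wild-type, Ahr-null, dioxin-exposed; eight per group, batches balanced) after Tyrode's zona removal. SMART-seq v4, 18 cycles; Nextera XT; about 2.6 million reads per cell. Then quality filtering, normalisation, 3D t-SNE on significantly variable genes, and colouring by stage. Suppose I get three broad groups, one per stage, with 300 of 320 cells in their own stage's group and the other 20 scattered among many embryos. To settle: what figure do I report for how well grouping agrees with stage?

From a blastomere's side, the procedure is a brief acid bath, separation from its sisters, a few transfers and a wait before lysis. It may cool a little and start a stress response, and the last cell picked waits longest. Could that erase its stage identity? It would have to replace much of its RNA, whereas the differences between these stages reflect many hours of maternal transcript decay and zygotic transcription. Tens of minutes of handling may move some stress transcripts, but the cell should still be recognisably at its own stage when lysed.

The cell also brings its history with it. Sisters share an embryo, a genotype and an exposure, so a delayed Ahr-null or dioxin-exposed embryo could carry all its cells into the wrong group. That would show up as whole sets of misplaced sisters. Your 20 are scattered among many embryos, which better fits individual variation in cell cycle position, damage or library quality. Balanced batches also make it unlikely that the three groups are processing artefacts.

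Finally, t-SNE can distort distances and sharpen boundaries. That would matter if you were interpreting the spacing between groups or fine subclusters, but it is unlikely to invent three broad groups that match stage this closely. Just select the variable genes and define group membership without using the stage labels.

Report 300 of 320 cells, or about 94%, grouping with their own stage, and describe this as agreement among cells that passed quality filtering in the t-SNE overview. Include the three-by-three table of stage against group, since 8-cell blastomeres make up roughly 57% of the design, and mention that the 20 exceptions were spread across many embryos. The figure needs no correction.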